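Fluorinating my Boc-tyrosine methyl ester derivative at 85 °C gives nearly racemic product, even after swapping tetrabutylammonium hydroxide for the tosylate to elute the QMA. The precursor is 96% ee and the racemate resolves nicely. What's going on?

My best bet is the precursor: a Boc methyl ester racemizes readily with hot base, and tosylate doesn't eliminate the base. It displaces carbonate or bicarbonate from the QMA along with the fluoride, and dry fluoride is itself basic.

I'd move to an N-trityl tert-butyl ester, which resists racemization much better, probably because the alpha proton is shielded and less acidic. A Boc tert-butyl ester helps only partly. If the tracer must be a methyl ester, try N-trityl protection or esterification after labeling, and validate either.

The other main suspect is deprotection, if you cleave the methyl ester with hydroxide, especially hot. Use acid hydrolysis instead, or cold lithium hydroxide followed by acid to remove the Boc.

To tell them apart quickly, split one labeled batch and hydrolyze half with acid and half your usual way. Good ee from acid alone implicates deprotection, while two racemic samples point to labeling. You can confirm the latter without activity by heating precursor with dried eluate from a blank cartridge and checking its ee.

If you must keep this precursor, try shorter heating or 60 to 70 °C, but expect modest gains. Rinse a carbonate QMA with water only, since bicarbonate conditioning can make the eluate more basic. Alternatively, condition with about 10 mL of 0.5 M aqueous sodium tosylate, then 10 mL of water. That may not improve ee, so check it along with yield. If conversion drops, add back bicarbonate a micromole or so at a time, rechecking ee.

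Meanwhile, chiral HPLC can supply the L product at the cost of half your activity.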